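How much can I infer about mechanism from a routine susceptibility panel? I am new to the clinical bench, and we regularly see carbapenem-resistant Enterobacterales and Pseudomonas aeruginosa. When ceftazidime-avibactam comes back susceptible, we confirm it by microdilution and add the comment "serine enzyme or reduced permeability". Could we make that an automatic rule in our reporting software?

That rule would miss some metallo-β-lactamases (MBLs). Although avibactam leaves them uninhibited, certain active NDM or VIM producers test susceptible. The apparent reason, based on only a few isolates, is low zinc in the medium, which your confirmatory broth can share.

Have the software print "MBL less likely, not excluded" and order PCR or a lateral flow assay for NDM, VIM and IMP in every species, ahead of treatment. Any positive should flag the susceptible result as unreliable and alert the prescriber.

If you lack those assays, or find a gene in a susceptible isolate, test activity, because the gene may be defective. Hold 10 µg meropenem disks for four hours in broth suspensions with and without 5 mM EDTA, then incubate them overnight on a susceptible E. coli lawn. Carbapenemase activity without EDTA, plus a zone at least 5 mm wider with it, points to an MBL. A coexisting serine carbapenemase can obscure this.

The miss rate differs between collections. To find yours, genotype all carbapenem-resistant isolates and count the susceptible carriers.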